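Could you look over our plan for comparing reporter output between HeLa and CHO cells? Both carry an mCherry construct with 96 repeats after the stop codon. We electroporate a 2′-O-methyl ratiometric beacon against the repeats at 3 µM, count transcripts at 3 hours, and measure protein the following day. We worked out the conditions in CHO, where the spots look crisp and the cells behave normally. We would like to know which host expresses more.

Choose the dose separately for each line, taking the lowest that reaches the detection plateau without changing expression. Expect roughly 0.4-0.8 µM.

Although these beacons neither recruit RNase H nor block ribosomes, doses from about 1.6 µM can increase target mRNA and protein by the next day. Some lines respond and others don't, so 3 µM could create a difference between your hosts. The evidence is narrow, and HeLa needs its own check.

First, load each line with a series spanning 0.05-5 µM. Fix at 5 hours and perform single-molecule FISH against the mCherry coding region.

Next, detect spots independently in each channel in three dimensions. Calculate matched/FISH spots, which exposes missed transcripts, and matched/beacon spots. Find where agreement levels off, using two-color FISH as the practical ceiling.

Most importantly, run RT-qPCR and flow cytometry at 3 and 24 hours against cells electroporated without probe. Matching FISH cannot replace this, because any extra transcripts appear in both channels. Compare hosts only at doses that pass both tests.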